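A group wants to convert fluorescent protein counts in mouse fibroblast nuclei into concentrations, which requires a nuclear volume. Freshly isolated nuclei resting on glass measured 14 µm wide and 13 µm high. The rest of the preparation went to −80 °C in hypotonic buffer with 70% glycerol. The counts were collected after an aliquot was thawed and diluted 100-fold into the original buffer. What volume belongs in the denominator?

Use a volume measured on the thawed nuclei. Dilution restores the buffer, but nuclei stored this way can stay about a quarter narrower and a third shorter.

The consequence follows from geometry. Approximate a nucleus as a spheroid of width w and height h, so that V = πw²h/6. Storage multiplies w by roughly 0.74 and h by roughly 0.67. Width enters twice, giving

V(thawed)/V(fresh) ≈ 0.74² × 0.67 ≈ 0.37.

Here the predicted dimensions are 10.4 by 8.7 µm, or about 490 µm³ in place of 1,330 µm³. Since concentration is count divided by volume, using the fresh value could understate the concentration in thawed nuclei nearly threefold.

Those multipliers rest on thin evidence from human material, so obtain mouse values. Split a preparation and measure at least 20 fresh and 20 thawed nuclei on glass in the final buffer. Average the long and short axes for width, and take height separately from a calibrated stack, because adhesion flattens nuclei. Repeat at the delay used for counting, since slow recovery remains possible.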